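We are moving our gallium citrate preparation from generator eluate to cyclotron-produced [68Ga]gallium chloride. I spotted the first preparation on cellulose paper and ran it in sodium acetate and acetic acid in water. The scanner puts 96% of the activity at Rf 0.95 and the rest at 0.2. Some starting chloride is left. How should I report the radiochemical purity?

Rerun the preparation on iTLC-SG in your acetate buffer, with the starting chloride on its own strip. Expect free gallium near Rf 0.1 and citrate near 0.9. If the chloride leaves the product region empty, report the percentage of the preparation's counts above Rf 0.5. Measure colloid as the origin fraction on another iTLC-SG strip in acid-citrate-dextrose.

Your 96% may be too high because cellulose can let some free gallium travel with the product. This is not seen everywhere, so also run the chloride on your paper and look for a second peak.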